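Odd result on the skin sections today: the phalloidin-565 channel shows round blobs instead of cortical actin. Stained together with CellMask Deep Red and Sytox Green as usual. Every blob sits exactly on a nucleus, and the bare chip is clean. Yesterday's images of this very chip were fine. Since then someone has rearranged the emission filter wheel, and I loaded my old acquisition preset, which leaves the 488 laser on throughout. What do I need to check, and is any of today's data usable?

This is almost certainly Sytox Green leaking into your actin channel, excited by the 488 laser and probably passed by the wrong filter.

Image the same field with the 488 off and only the phalloidin laser on. If the blobs vanish, that confirms it. Then check which filter physically sits in each slot, since your preset probably selects the old positions. You want a bandpass around 600 nm for phalloidin. Save a new preset with one laser per channel, as Sytox's red tail can pass even the correct filter.

Don't use today's actin images, because subtraction won't recover them reliably. The nuclear and CellMask images may be fine if their filters were right and no nuclei show in CellMask. The staining should be intact, so reimage the chip, choosing fresh fields if it has bleached.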